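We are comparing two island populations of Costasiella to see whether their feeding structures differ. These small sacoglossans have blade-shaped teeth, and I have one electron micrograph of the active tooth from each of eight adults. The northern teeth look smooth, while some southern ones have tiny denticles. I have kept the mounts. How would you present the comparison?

First find out how much each animal varies. In the related Elysia, a smooth active tooth can share a radula with denticulate older teeth. Your slugs may or may not do this, so check.

Take electron micrographs of every accessible, fully formed tooth, including the entire descending limb. Score each position as denticulate, smooth or unscorable, tilting before you accept smoothness. Present denticulate teeth out of scorable teeth per limb and animal. Report any mixed radulae as a finding, because they would make one tooth unreliable for distinguishing your populations.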